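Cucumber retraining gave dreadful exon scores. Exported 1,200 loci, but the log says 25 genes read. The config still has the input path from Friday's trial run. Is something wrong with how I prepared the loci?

Your loci are probably fine. The config still points at Friday's trial input, so the run almost certainly trained on those 25 genes, far too few for decent exon scores.

Point it at the new export and rerun into a fresh output directory, so that no trial parameters get reused. Check that the log reports close to 1,200 genes, less any held out for testing, and that the scoring step loads the new model.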